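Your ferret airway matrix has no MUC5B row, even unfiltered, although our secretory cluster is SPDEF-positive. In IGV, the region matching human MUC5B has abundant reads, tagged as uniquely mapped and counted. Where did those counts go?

Most likely they are in the matrix under another name. Reads tagged as counted have been assigned to a gene, and ferret genes without an assigned symbol appear under an Ensembl ID or an NCBI LOC number. Less often, a gene wrongly carries an unrelated gene's symbol.

Click several of those reads in IGV and note their GX and GN tags, which give the assigned gene ID and name. Search for that ID in the first column of features.tsv.gz, then plot the corresponding row, however surprising its name. It should light up your SPDEF-positive cluster.

Check reads along the whole region, because long, repetitive mucins are often poorly annotated. If you find several IDs, the gene is probably split into fragments, which you can sum for a first look. If the tag names a neighbour such as MUC5AC, the model may be mislabelled or fused. A wrong name only needs relabelling, whereas a fused model needs a corrected GTF and a recount.

Before renaming, check that the encoded protein's best human match outside the repeats is MUC5B. Also confirm the gene order, since related mucins can cross-match: in human it runs MUC6, MUC2, MUC5AC, MUC5B, then TOLLIP. Keep the original ID alongside your new label so that the change stays traceable.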